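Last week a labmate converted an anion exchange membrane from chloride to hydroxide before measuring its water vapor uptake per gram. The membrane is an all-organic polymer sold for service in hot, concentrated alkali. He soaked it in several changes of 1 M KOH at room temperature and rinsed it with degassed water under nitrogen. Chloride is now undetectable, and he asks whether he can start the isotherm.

Most people would reach for KOH, and here they would be right. Trouble arises when hydroxide can draw metal out of a solid. Co2Cl2(bbta), for instance, can shed Co(OH)2, which favors three day-long soaks in room-temperature 1 M aqueous ammonia, each at 1 mL per mg. Even there, findings conflict, and you should check the product by diffraction.

His membrane is entirely organic and made for alkali, so it has no metal to precipitate. Once the rinses are neutral, he should run the isotherm as planned, keeping CO2 out.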